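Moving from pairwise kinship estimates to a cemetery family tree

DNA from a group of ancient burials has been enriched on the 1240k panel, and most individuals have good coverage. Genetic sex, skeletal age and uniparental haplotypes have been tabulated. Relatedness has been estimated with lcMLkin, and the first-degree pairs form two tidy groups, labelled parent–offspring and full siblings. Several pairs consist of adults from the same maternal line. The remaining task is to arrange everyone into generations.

Treat the labels as provisional wherever sex, age and haplotypes allow both relationships. The groups depend on k0, the proportion of the genome with no allele identical by descent, ideally zero for parent and child and about 0.25 for siblings. An overestimate can place a parent and child within the sibling group even when each exceeds 500,000 SNPs, merging two generations. Neither the frequency nor the cause is established, although genotype errors can resemble unshared DNA. Examine sharing along the chromosomes routinely, because a wrong tree may show no conflict.

1. Where both people exceed about 500,000 SNPs, impute each separately with GLIMPSE and run ancIBD. For all pairs, plot the count of segments over 12 cM against their total length. A few very long segments spanning almost all the autosomes indicate parent and child. More pieces spanning roughly three quarters indicate siblings.

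2. Divide pseudo-haploid mismatches by overlapping SNPs in 1 Mb windows along each chromosome. This needs no imputation. If unrelated pairs at the site average b, sharing zero, one or two copies gives b, 0.75b or 0.5b. Both relationships average 0.75b, but only siblings have long stretches at all three levels.

3. Smooth or widen the windows until the standard error, roughly sqrt(p(1−p)/n) for n SNPs at rate p, is well below 0.25b. View secure pairs of both kinds at similar coverage alongside.

4. Let the two checks override k0 when they agree. If they disagree or data are too sparse, record an unresolved first-degree relationship.

5. Give siblings one generation and parent and child two. Without inbreeding, the child is related to both parental families, whereas each parent is unrelated to the other's. Anyone who died before puberty cannot be the parent, but adult ages give no direction, which may have to remain open.

6. Test the tree against every other pairwise relationship, and inspect runs of homozygosity for close inbreeding that would alter these expectations.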